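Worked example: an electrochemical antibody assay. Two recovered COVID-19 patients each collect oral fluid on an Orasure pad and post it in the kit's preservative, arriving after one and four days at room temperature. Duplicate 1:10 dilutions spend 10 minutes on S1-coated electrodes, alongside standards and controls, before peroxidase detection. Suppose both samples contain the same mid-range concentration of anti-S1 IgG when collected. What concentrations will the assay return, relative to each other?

The assay will return approximately the same concentration for both samples, within its ordinary measurement scatter.

The only stated difference is three extra days at room temperature, so the question is whether the later sample loses an appreciable share of its antibody in that time. Oral fluid contains bacteria and proteases, and untreated saliva can deteriorate when left warm. These samples, however, travel in a preservative that suppresses microbial growth and is designed to keep antibodies testable during unrefrigerated transport. IgG is also a sturdy protein, and the storage allowance for this kind of device runs to weeks. For the four-day sample to read even twofold lower, its antibody would need a half-life of about three days, far shorter than expected under these conditions. Any real loss should be small, and nowhere near enough to turn a mid-range sample negative.

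The remaining steps treat the samples alike. Both are diluted 1:10 and have 10 minutes to bind S1. Binding need not reach equilibrium, because the amount captured in a fixed time depends on concentration, and the standards receive the same incubation. The peroxidase-labelled detection antibody then produces a current reflecting the captured IgG. At mid-range, the readings are clear of both the background and saturation.

The two currents will therefore fall at nearly the same point on the standard curve, giving a ratio of day-four to day-one concentration close to 1.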